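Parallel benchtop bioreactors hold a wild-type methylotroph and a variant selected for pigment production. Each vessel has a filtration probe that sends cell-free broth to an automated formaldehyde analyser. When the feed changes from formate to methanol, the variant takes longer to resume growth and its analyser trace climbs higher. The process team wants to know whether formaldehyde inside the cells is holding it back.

Neglecting dilution and losses, the trace's slope equals cell density × net release per cell. In a simple model, that release equals k × (internal concentration − external concentration), where k describes how easily formaldehyde escapes. One trace therefore leaves two unknowns. A larger k can raise it severalfold with no internal excess, however precise the analyser.

The missing quantity must come from the cells that the probe excludes. Start both vessels near OD600 0.2 with equal lanthanides, and withdraw whole broth every two to three hours during the lag. Plate some for viability. Promptly pellet 5 mL, drain it completely, and bead-beat it in a small buffer volume V. Measure the cleared lysate's concentration L with Purpald and periodate at 550 nm against fresh standards.

The recovered amount, LV, came from N cells of mean volume v, so internal concentration is LV ÷ (Nv).

Values above wild type during a fall in viability support toxicity. Normal values and survival, with high formaldehyde and formate in the filtrate, suggest escaping carbon. Both inferences rest on correlation.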